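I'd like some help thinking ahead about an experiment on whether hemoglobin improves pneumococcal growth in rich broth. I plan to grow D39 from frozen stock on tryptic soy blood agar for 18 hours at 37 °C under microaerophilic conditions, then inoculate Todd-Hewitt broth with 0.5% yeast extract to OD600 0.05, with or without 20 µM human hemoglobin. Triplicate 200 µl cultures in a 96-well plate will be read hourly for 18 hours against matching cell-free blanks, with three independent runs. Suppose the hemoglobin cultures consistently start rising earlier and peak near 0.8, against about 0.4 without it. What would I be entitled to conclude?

The comparison is between cultures that share an inoculum and a broth and differ only in the added hemoglobin, so the main questions are whether the history of the cells or the colour of the supplement could mislead.

Growth on blood agar might leave the cells adapted to using hemoglobin, and an 18-hour plate will contain ageing cells whose recovery could be helped by it. However, both arms start from the same population, so this history cannot create a difference unless hemoglobin actually does something. It could influence the size of the benefit, particularly the shorter lag, but a doubled peak reached several generations later is less readily explained by a temporary starting state. Blood agar is also a standard way to start pneumococci. A broth-grown inoculum would test how general the effect is, but is not needed to validate this comparison.

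Hemoglobin also absorbs at 600 nm, and pneumococcal peroxide can oxidise it in ways that a cell-free blank will not reproduce. Even taking 20 µM as tetramer, or 80 µM heme, the resulting change over the short light path of a 200 µl well would be roughly 0.1 OD or less. That could shift the exact peak, but falls well short of the 0.4 difference. Substantial protein precipitation would be needed to close that gap, and an earlier rise following a normal growth curve is more simply explained by bacteria.

The justified conclusion is that adding this hemoglobin preparation at 20 µM improves growth of D39 in Todd-Hewitt broth with yeast extract under these conditions, giving an earlier rise and about twice the peak optical density. The result does not identify the mechanism, which could involve iron supply, other nutrition or peroxide removal, and a claim of twice as many viable cells would require colony counts.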